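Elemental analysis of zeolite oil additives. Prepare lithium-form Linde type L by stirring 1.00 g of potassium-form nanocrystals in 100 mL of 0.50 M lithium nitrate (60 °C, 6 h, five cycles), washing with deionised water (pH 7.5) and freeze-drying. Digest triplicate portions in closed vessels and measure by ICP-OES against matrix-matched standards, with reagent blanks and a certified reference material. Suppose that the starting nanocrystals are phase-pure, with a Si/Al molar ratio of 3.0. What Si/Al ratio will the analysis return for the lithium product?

The crystals spend a total of 30 hours in warm salt solution, and nanocrystals expose a large surface, so the question is whether any framework dissolves during exchange. Aluminium is removed from zeolites chiefly by acid or steam, and silicon by strong alkali. Lithium nitrate is an essentially neutral salt, the wash is at pH 7.5, and 60 °C is a mild temperature for zeolite L. Lithium also does not hydrolyse enough to acidify the solution as iron or aluminium salts would.

A rough mass balance shows how much damage would be needed. One gram of the hydrated zeolite contains about 3 mmol of aluminium and 9 mmol of silicon. Moving the ratio from 3.0 to 3.1 would require selective loss of about 0.1 mmol of aluminium, or an average of 0.2 mM across the 500 mL of exchange solution. Aluminium solubility near neutral pH is only in the micromolar range. Silica is more soluble, but even 0.1 mM in every batch would remove only about 0.5% of the silicon. Fine crystals lost during washing would reduce the yield without changing the composition, and freeze-drying removes only water.

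The analysis should therefore return a Si/Al molar ratio of about 3.0, indistinguishable from the starting material within a typical analytical uncertainty of roughly 0.1. Closed-vessel digestion retains the silicon, and the reference material checks recovery of both elements.

The change will appear in the charge-balancing cations. Lithium will be present and K/Al will fall, while (Li + K)/Al remains close to 1. Substantial potassium should remain even after five cycles, because some occupies poorly accessible cage sites. Weight percentages of silicon and aluminium may shift with the lighter cation and altered water content, but they shift together and leave the ratio at 3.0.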